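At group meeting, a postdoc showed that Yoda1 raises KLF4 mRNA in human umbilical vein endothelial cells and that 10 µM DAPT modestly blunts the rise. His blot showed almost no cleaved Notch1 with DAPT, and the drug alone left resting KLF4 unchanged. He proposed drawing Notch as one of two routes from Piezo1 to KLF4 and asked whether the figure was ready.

Cleavage almost vanished, yet most of the KLF4 response survived. The missing portion might have nothing to do with Notch, because this dose of DAPT can take around 30% off the calcium signal that Yoda1 produces. Neither the blot nor the resting expression tests that possibility.

Evidence for the size of this effect is sparse, so he should check his own cells. He needs parallel fura-2 recordings with identical doses and timing. After integrating the baseline-subtracted 340/380 ratio over a fixed window covering the plateau, he should subtract each matching Yoda1-free control. The fraction lost is 1 − (inhibitor area / vehicle area). It cannot simply be deducted from the KLF4 loss, as transcription may respond nonlinearly.

He should then repeat all three assays with 5 µM GI254023X, an ADAM10 inhibitor expected to leave entry intact. Lower induction with normal calcium would support his diagram, and NOTCH1 knockdown, also checked for calcium, would test the receptor itself. Normal induction despite blocked cleavage would point to DAPT acting upstream.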